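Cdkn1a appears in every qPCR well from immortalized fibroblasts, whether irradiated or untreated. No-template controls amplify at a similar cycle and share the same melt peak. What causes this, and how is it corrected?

The likeliest cause is contamination of a shared reagent with Cdkn1a template, usually product from an earlier PCR or a plasmid. Fibroblasts normally express some Cdkn1a, but a similar cycle and melt peak in the no-template controls means background is dominating, so this run says nothing about induction.

The alternative is that every well contains only primer dimer, especially if amplification comes after about cycle 30 with a low melting temperature. Run a control and a sample on a 2 to 3% gel, away from the setup area. A band of the expected size indicates contamination, while a smaller one, around 40 to 60 bp, indicates dimer.

For contamination, replace the water, master mix and primers together, including the primer stocks if fresh dilutions still amplify. Clean the bench and pipettes with 10% bleach followed by water, use filter tips, and test blanks alone before using samples. A dUTP/UNG mix helps prevent future carryover. For dimer, lower the primers to 100 to 200 nM, raise the annealing temperature, or redesign them. A new exon-spanning pair outside the old amplicon is a good fallback for either problem.

Repeat with no-RT controls and a reference gene, aiming for blanks that are negative or at least five cycles later than samples. Include irradiated p53-proficient cells, harvested at four to six hours, because immortalization often disables p53 and can prevent induction even in a clean assay.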